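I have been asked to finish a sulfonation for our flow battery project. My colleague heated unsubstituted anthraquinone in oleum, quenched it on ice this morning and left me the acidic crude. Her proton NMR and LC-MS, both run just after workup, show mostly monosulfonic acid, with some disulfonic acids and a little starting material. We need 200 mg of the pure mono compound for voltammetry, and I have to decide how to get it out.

The main job is to separate the mixture, and I can plan that from this morning's spectrum.

I did consider whether the composition might still be moving. That happens with emodin, whose rings are activated by hydroxyl groups. Once out of oleum, its di- and trisulfonated products fall back to a single monosulfonic acid in roughly three hours in acetonitrile/hexane at room temperature, so an early separation wastes product. But our substrate is plain anthraquinone. It has no hydroxyl groups, and its carbonyls deactivate both outer rings. Sulfonic acids of that kind generally need hot aqueous acid, at the least, to lose a group. Stirring on the bench would leave me with the same mixture.

So I will dilute with water, filter off the insoluble anthraquinone, and separate the mono- and disulfonic acids by reversed-phase chromatography. To decide how much to load, I will divide each resolved integral by its proton count and normalize to the sum. I will check the pooled fractions by NMR and LC-MS. If we need a better ratio next time, I will try shorter heating or weaker oleum.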